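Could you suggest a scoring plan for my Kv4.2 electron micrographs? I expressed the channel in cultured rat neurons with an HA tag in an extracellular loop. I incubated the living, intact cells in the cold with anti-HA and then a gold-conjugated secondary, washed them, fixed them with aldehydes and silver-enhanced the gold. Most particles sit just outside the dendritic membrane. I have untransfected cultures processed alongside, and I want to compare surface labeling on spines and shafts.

Count the outer particles as surface label, just as you would expect to.

An immunogen can be a poor guide to the labeled side when an antibody meets its target in processed tissue. The Kv4.2 monoclonal K57/1, for example, labels the cytoplasmic side in aldehyde-fixed rodent brain despite its extracellular immunogen. Your antibodies bound while the cells were alive and intact, so they could reach only the outside. Fixation came afterward, and your particles lie where that procedure should put them. You have no need for extra experiments to establish the side.

1. Sample spines and shafts systematically, keeping profiles with crisp membranes and excluding damaged cells.
2. Count particles within a fixed outer band wide enough for the antibody complex and silver grain.
3. Divide each count by the membrane length examined.
4. Subtract the corresponding density in untransfected cultures.
5. Compare spines with shafts within each culture, using independent cultures as replicates.

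Report the result as relative surface labeling of tagged Kv4.2, since not every channel acquires a particle.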